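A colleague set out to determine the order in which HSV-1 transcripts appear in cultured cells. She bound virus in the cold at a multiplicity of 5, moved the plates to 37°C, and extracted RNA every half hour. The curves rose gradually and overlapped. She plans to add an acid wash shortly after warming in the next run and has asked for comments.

The wash is unlikely to sharpen these curves. Even genomes entering nuclei together begin expression at different times, so each extract mixes stages. The most useful change is to warm rapidly to 39°C and stay there, which narrows onset. Beforehand, bind for an hour at 4°C at a multiplicity near 20 and rinse with cold PBS. The extra virus brings the typical cell closer behind the earliest ones. Add time-matched 39°C mocks, since heat changes host transcription. Support comes mainly from a heat-responsive reporter in Vero cells, so compare both temperatures using a native viral gene.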